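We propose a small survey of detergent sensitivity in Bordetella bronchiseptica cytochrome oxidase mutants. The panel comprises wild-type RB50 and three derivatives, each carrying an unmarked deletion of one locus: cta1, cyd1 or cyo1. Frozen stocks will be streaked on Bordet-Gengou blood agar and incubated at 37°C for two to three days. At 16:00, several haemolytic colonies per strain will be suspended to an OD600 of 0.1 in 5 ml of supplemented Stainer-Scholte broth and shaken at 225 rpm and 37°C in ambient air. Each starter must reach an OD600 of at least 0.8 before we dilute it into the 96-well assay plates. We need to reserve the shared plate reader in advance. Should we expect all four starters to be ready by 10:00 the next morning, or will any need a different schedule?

Going from an OD600 of 0.1 to 0.8 takes three doublings, and we have 18 hours. A typical doubling time for RB50 in well-aerated Stainer-Scholte is one and a half to two hours. If we take two hours and assume a three-hour lag after transfer from agar, the wild type gets there at about 01:00, with nine hours to spare.

We don't know the mutants' rates, so let's ask how sick one would have to be to miss the booking. With the same lag, it would need a doubling time longer than five hours, two and a half times our figure for the parent. At a normal growth rate, it would need a lag of more than twelve hours.

Could losing an oxidase do that? Bordetella depends on respiration and cannot fall back on fermentation, but its respiratory chain is branched, and each mutant keeps several other terminal oxidases. Without cta1, electrons can still leave through the quinol oxidases. Without cyo1 or cyd1, the other remains, along with the cytochrome c branch. We might lose some energetic efficiency, but a loss of 60% of the growth rate in air would be surprising.

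Our estimate does assume steady exponential growth, and oxygen can run low as a culture thickens. That might matter most for the cyd1 deletion, since bd-type oxidases generally have high oxygen affinity. However, we are shaking only 5 ml at 225 rpm, and any limitation should come mainly toward the end. Even if the last doubling took three times as long, we would use only four of our nine spare hours. The medium normally supports densities well above 0.8, so a modest drop in yield wouldn't stop us either.

The inoculum could also contain dead cells, but even if half were dead, that would cost only about one more doubling, and fresh colonies two to three days old give us little reason to expect that.

We should expect all four starters to be ready by 10:00, and I am quite confident of that. Let's keep them on the same schedule and book the reader.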